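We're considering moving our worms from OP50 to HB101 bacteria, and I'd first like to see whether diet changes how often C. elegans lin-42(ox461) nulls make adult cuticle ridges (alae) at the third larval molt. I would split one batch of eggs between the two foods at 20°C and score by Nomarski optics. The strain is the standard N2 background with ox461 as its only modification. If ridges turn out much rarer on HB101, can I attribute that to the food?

Yes. Splitting one strain between two foods is the right design, and you can read the result in the ordinary way.

The strain would need more thought if it carried a skin reporter. Essentially all plain ox461 nulls make early alae, but adding the seam marker scm::gfp (wIs51) almost wipes them out, and adding mlt-10::gfp (mgIs49) brings them down to roughly a quarter of animals. Either would leave you much less room to see a dietary reduction. Your worms have only the lin-42 mutation, and Nomarski optics need no label, so that problem cannot arise.

Here is how I would run it.

1. Seed plates from the same batch of medium with each bacterium, providing enough lawn to last the experiment.
2. Divide eggs from well-fed mothers between the foods at low density, and keep the plates together at 20°C. Don't allow either lawn to be exhausted, because starvation can suppress the ridges.
3. Pick animals as they reach the third molt, recognizing the stage by vulval invagination. Diet can change growth rate, so sampling both groups at a fixed hour could compare different stages.
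4. Mount at least 20 per food on coded slides. That is enough to expose a large drop, which is what you are asking about.
5. Mark each larva's alae as absent, partial or complete. For each food, divide the number with any alae by the number scored, and do likewise for complete alae.
6. Repeat with independent egg batches, as for any diet comparison, and report the difference between foods for each batch.

If HB101 consistently gives far fewer ridged larvae, report an effect of diet and keep this assay on OP50. If the two foods give similarly high frequencies, go ahead with the move.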